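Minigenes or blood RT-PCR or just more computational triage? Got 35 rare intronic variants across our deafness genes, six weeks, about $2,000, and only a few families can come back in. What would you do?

I'd do two or three days of triage, then put most of the money into minigenes for the best six to eight variants. Many deafness genes, including OTOF, TMC1 and USH2A, are barely expressed in blood, and minigenes need no return visits. More prediction alone is unlikely to change a classification.

Rank the 35 by frequency, segregation, phenotype fit and SpliceAI, with the window widened to 500 nt. Favour scores above 0.2, but go down to 0.1 for a variant in trans with a pathogenic allele in a gene that fits, since that result could solve the case. Check blood expression in GTEx while you're there.

Branchpoint variants can score as low as zero in SpliceAI, so also run BPHunter and keep scores of at least 3, favouring changes at the branchpoint or two bases upstream of it. Separately flag any new AG between the branchpoint and acceptor. Many such candidates will splice normally, but give them one or two of your slots if segregation and phenotype fit, whatever their SpliceAI score.

Order primers in week one and clone in weeks two and three. Amplify the exon with 150 to 300 bp of each flank from stored patient DNA, making sure the variant is included, and put it into pSPL3 or a similar vector. A heterozygous carrier gives you both alleles from one PCR, which saves mutagenesis. For deep intronic variants, include the whole predicted pseudoexon and its flanks. Sequence the clones, transfect HEK293T in week four, and harvest RNA at 24 to 48 hours. Run RT-PCR with vector primers alongside the reference, empty vector and a known splice variant, and sequence the bands. That leaves two weeks for an independent repeat and stragglers.

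Assuming you have the vector and cells, allow roughly $700 for primers and cloning, $500 for sequencing and $500 for transfection and RT-PCR. Keep $300 for synthetic fragments if a clone stalls.

Blood RT-PCR is the better choice when a returning family's gene amplifies well from control blood, because it tests the variant in its native context. Try that before booking anyone, then collect into PAXgene or Tempus tubes and compare with at least three controls.

If a reference construct splices badly, add the neighbouring exons. Treat a normal result for a strong candidate as unresolved, since neither system reproduces the cochlea.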